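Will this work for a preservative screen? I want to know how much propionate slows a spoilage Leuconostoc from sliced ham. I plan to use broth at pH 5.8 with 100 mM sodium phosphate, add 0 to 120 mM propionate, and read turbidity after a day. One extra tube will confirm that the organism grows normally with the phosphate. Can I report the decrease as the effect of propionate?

Not from that design, because your extra tube cannot show whether phosphate changes the response to acid. In Clostridioides difficile DSM 12056 near your pH, 100 mM phosphate is harmless alone, yet it turns partial inhibition by propionate into almost no growth. Whether Leuconostoc does this is an open question, so test it.

Grow cultures with and without propionate at 0, 10, 50 and 100 mM phosphate. Divide each propionate reading by the acid-free reading at the same phosphate level. Measure pH at the start and end, since your organism makes acid and weakly buffered tubes may drift. Add a pair, with and without propionate, in which NaCl replaces the 100 mM phosphate at equal ionic strength.

If the ratio changes and pH doesn't explain it, try the weakest buffer that holds pH within about 0.2–0.3 units, and confirm that the shift goes away. Should it persist, reduce total salt if NaCl matched to that weaker buffer also produces it, and otherwise switch buffers. If growth is normal and the ratio stays level, keep your recipe.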